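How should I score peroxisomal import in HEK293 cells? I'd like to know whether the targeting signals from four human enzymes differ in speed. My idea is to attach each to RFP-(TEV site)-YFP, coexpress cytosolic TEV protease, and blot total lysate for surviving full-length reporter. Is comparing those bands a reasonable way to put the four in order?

Comparing surviving bands assumes that faster import leaves visibly more reporter intact, and that can fail. In glucose-grown budding yeast, fast and slow tags can appear equally cut although their RFP images differ clearly. Support for the equal cutting goes no further than a visual reading of one reporter's blot, and whether it applies to human cells is an open question, so check in yours.

Take two tags already known to be fast and slow in your cells, and express each with zero, intermediate and high protease. Use part of each culture for confocal imaging and part for a rapidly quenched, quantitative blot.

From the images, calculate peroxisomal RFP brightness divided by cytosolic RFP brightness. This reports the order of events, because RFP severed from its tag stays outside, while RFP already imported remains inside whatever happens next. From the blot, calculate uncleaved signal divided by uncleaved plus cleaved signal.

If both measures separate the controls and agree, blot your four candidates. If only imaging does, rank by the RFP ratio and confirm the order with an import assay that needs no protease.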